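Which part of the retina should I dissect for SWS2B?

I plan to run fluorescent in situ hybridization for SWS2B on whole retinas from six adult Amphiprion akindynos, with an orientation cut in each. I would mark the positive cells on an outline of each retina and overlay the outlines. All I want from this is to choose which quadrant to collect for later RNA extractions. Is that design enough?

Best answer: Yes, it is. Hybridized wholemounts cause trouble in this fish when you read their counts as cones per square millimetre, because they generally come out below counts made by shape in fixed, unhybridized tissue. If you wanted the density of a whole cone type, you would need extra retinas for that purpose.

Your result, however, will be the name of a quadrant, and no absolute density goes into it. The label is also the right thing to map. SWS2B occupies only some of the single cones, and their shape does not distinguish them from their neighbours, so an unlabelled retina could not show you where they are. Hybridization consistently places these cells in a small temporal area.

Using six animals is sensible, since a patch that turns up in the same position repeatedly is more believable than one seen once. Keep track of left and right eyes when you overlay the outlines, and plot cells individually wherever they are very scarce. Run the experiment as planned, and collect the quadrant in which the patch recurs.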